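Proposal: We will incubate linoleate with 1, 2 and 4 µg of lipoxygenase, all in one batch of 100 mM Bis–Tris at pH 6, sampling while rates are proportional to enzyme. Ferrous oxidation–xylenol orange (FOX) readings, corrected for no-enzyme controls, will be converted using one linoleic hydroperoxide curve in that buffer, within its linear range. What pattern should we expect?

Review: One calibration is serving several conditions, which distorts a comparison whenever those conditions change the signal given by each unit of product. With FOX, buffer and pH can do so even under a large acid excess. For reasons still unsettled, Tris–HCl at pH 10 gives about twice the response it gives at pH 8.

That trouble requires samples in different solutions. Here only the amount of enzyme varies, while buffer, pH and product are common to every tube, standards included. These are the conditions in which one curve suffices.

Expect rates close to 1:2:4. Divide each corrected absorbance by the single slope, and proceed as proposed.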